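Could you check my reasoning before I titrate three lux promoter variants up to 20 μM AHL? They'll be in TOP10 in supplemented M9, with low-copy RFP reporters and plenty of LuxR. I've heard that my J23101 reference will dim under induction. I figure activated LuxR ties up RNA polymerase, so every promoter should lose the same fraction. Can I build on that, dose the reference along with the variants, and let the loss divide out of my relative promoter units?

No, the loss won't divide out. Its molecular cause is unknown, so polymerase shortage is a guess, and the equal loss you assume from it doesn't occur. In your conditions, LuxR with 20 μM AHL cuts J23101 to roughly a quarter while leaving PlacIQ, PLlacO1 and lambda PR unaffected. Your variants would look four to five times too active at that dose, with smaller errors at ordinary ones.

Build instead on what is certain, which is that the repression takes both LuxR and AHL.

1. Keep the same backbone, reporter, ribosome binding site and promoter-reporter junction in all four constructs.
2. Titrate the variants, and grow the reference alongside them with solvent alone. It can keep its LuxR.
3. Subtract backgrounds from fluorescence F and optical density OD, and take the exponential-phase mean of S = (dF/dt)/OD.
4. Divide each variant's S at each dose by the one reference S.

This works whatever the mechanism turns out to be, so run it without a pilot and report that your reference had LuxR but no AHL.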